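A degenerating mouse retina can oscillate at about twelve cycles a second. Record it under urethane anaesthesia, and you get nearer seven or eight, with a beautifully sharp peak. Nobody knows why, but a filter built from that recording is tuned too low.

Or take heart cells grown from stem cells. Pace them electrically to standardise their rate, and an inherited difference in beat length can disappear, probably because you interrupt the voltage drift that produces it.

In each case, what made recording convenient also changed the thing recorded.

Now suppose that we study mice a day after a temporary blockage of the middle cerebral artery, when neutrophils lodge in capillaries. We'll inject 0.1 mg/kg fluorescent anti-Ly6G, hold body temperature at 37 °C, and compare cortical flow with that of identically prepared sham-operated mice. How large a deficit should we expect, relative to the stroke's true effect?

Our convenience is a label on the obstructing cells. Like urethane, it precedes every recording, and like pacing, it could suppress what distinguishes the groups. Shams have few obstructions to lose, so I'd suspect too small a deficit.

The direction comes from amyloid mice, where even this non-depleting dose can increase flow without doing so in wild-types, probably by weakening neutrophil adhesion. Labs disagree even there, and stroke needs its own test. So measure before injecting, then track the same regions in stroke and sham animals, with vehicle controls because flow drifts after stroke. Report the deficit recorded before the antibody went in.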